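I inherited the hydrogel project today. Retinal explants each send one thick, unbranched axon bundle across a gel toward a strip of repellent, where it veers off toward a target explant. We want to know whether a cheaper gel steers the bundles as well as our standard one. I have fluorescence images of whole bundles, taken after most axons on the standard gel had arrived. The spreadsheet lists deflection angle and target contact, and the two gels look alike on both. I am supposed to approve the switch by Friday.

I can't approve it from those columns. A handful of successful axons would provide both a good angle and target contact, even if many others stopped at the strip. That failure would show up as a thinner bundle after the bend.

I'll hide the gel identities and use the strip's edge to locate each bend. My main score will be the greatest width past the bend divided by the width at the bend, measured square to the bundle. Standard gels will set my edge threshold and where I stop searching. Every well-labeled culture goes in, especially those already marked as successes. Bundles that arrive but send nothing onward score zero, and those that fall short get their own count.

If the cheap gel scores lower than standard gels from the same preparation, I'll look for tips piled at the strip. Tips scattered along the route would call for a later image to test slow growth. I also need both raw widths, since fanning can mimic or mask a loss.

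I'm borrowing this ratio from one frog pathway, so I must check its repeatability on standard gels. It won't give me a percentage of stalled axons.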